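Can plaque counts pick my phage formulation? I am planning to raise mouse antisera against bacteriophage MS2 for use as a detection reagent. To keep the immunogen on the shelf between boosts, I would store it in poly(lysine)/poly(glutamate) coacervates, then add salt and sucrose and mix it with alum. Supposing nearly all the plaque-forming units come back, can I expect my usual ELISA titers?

Counting plaques is the natural check, but it tells you only that the phage still infects bacteria. Your mice will also receive salt, sucrose, polypeptides and any undissolved droplets. With porcine parvovirus, partly dissolved coacervates of this type given with alum raise less binding IgG than free virus, even when the virus is unheated and infectious. That does not settle what MS2 will do, but it is a good reason to find out before committing your antiserum supply.

Run a pilot with freshly made, unheated material, checking it for droplets under a microscope. Use the same antigen and alum doses for coacervate-derived phage, free phage in buffer, and free phage in your release solution, and include a polypeptide-only group. Be sure to keep the release-solution group. If it also responds poorly, try diluting or exchanging the solution before buying different polymers.

Read serial serum dilutions against intact phage, and compare geometric mean titers as ratios with confidence intervals. Keep the plaque assay for tracking phage survival, and pick your immunogen from the pilot ELISA.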